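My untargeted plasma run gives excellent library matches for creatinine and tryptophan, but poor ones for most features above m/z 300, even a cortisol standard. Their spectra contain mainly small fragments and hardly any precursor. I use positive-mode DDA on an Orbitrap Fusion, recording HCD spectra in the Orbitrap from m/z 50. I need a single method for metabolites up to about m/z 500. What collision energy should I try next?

An HCD spectrum shows only the ions that survive the journey from collision cell to analyzer. On a Fusion, those heavier than about five times the first mass seem to travel inefficiently. With your setting, tryptophan at 205 fits beneath the resulting limit of 250, while cortisol at 363 and its water losses do not. That can mimic excessive collision energy, so leave the energy alone for now.

Move the first mass to 85, for a soft ceiling near 425. Not every lab sees this behavior, and the supporting data are sparse, so confirm it with creatinine, tryptophan and cortisol. Record each from 50, 70, 85 and 100, changing nothing else. If cortisol's precursor and large fragments rise in absolute counts, the range was responsible. Use the lowest value that restores your important ions, trying 100 for those approaching 500.

Fragments under 85 will need their own scan from 50, restricted to precursors below 250. Once that works, try stepped energies of 10, 30 and 50%, and recheck the heavier matches over the range shared with the library.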